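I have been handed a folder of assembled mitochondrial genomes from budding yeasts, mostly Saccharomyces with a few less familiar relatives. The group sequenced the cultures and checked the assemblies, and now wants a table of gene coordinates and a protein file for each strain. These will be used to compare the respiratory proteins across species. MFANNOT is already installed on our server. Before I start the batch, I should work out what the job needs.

A quick run would give me many genes that begin too early. I would naturally pick table 3, the yeast mitochondrial code, but MFANNOT then accepts AUA as a start. AUA is plentiful in the AT-rich flanks and is not an established initiator in these genes. The extensions would be in frame, so my check for internal stops would miss them.

I will therefore get the coordinates with `-g 4`. That is safe because tables 3 and 4 share stops and both read UGA as tryptophan.

Then I need to join the exons and translate them myself. For Saccharomyces that means table 3, both for translation and in the exported records. I cannot keep MFANNOT's proteins, which would have leucine for threonine at CUN and isoleucine for methionine at AUA. For the unfamiliar relatives, I will infer the code with Codetta first.

Before handing anything back, I will confirm that core genes begin with AUG and align their N-termini with curated homologs. Introns will still need their own inspection.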